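CD63 can stay high on a neutrophil's surface even when a treatment has stopped the cell from emptying its granules. People use this protein to report granule release, so they underrate the treatment. The explanation is probably that other vesicles bring CD63 to the surface too.

My other reading concerned mice dosed with Staphylococcus aureus. Some arrive already carrying bacteria that routine seven-gene typing cannot tell from the dose, and these get recorded as successful colonists. What I take from both is that a perfectly real signal can be assigned to the wrong source.

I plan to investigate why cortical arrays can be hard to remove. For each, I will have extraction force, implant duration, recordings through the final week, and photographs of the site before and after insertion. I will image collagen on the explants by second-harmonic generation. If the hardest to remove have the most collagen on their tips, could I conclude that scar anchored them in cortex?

I would be letting collagen name the tissue, as CD63 names the granule, and so pooling every source under one heading. My prior resident is the pia, which is collagenous when healthy and can come away over the tips. I would overestimate deep scar. A hard pull might even bring away more pia and create my correlation, though that is only a guess.

So I couldn't conclude it yet. My equivalent of finer typing is the vessel pattern. I'll scan each entire explant uncleaned, trace its vessels from the tip side, and lay the mirrored tracing over the implant site in the pre-insertion photograph. A match means original pia. That still leaves open whether the tips ever pierced it, so I'll check those electrodes for large spikes, especially late on. These would support displacement during extraction; weak signals would settle nothing. I'll remove pial tissue from the fibrosis scores before plotting them against force.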